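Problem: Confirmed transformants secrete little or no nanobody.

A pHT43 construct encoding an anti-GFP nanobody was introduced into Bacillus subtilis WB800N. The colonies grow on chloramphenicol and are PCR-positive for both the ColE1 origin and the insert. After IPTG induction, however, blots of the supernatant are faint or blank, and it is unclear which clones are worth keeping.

Possible cause: Free plasmid may be missing, although poor yield cannot prove this. WB800-series chromosomes include a pBR322 derivative with bla, the ColE1 origin, partial tetA, and cat (interrupted by neo in WB800N). Origin PCR is therefore positive regardless, and vector recombined there can supply both resistance and the insert band.

Remedy: Preferably, retransform into remnant-free KO7. Otherwise, give cells 30 minutes in 1 mg/mL lysozyme at 37 °C and miniprep them. Accept only clones whose uncut plasmid and complete digest match the starting construct. Untransformed host must show neither.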